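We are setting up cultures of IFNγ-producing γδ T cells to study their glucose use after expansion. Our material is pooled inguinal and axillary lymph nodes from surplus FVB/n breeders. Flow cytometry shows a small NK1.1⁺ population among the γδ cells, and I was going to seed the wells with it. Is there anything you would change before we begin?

Seed the wells with live CD3⁺ TCRδ⁺ CD27⁺ cells, and leave NK1.1 out of the selection. Its reputation as an IFNγ marker holds in C57BL/6J, but in FVB/n lymph nodes, as in lung, it is higher on the CD27⁻ subset that tends to make IL-17. You could spend weeks expanding the wrong cells. Even insisting on both markers would cost you starting cells without a known advantage. CD27 does not guarantee purity, so stimulate a spare portion and stain for IFNγ and IL-17A before measuring glucose use.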